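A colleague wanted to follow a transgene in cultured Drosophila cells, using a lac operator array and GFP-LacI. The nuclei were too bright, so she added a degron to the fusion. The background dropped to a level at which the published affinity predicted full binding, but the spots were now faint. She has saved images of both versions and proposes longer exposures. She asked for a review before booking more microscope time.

The degron is the first thing to change. Destroying bound LacI empties operators, so Kd,app = (koff + kdeg)/kon, where the constants describe dissociation, degradation and association. The apparent Kd rises by 1 + kdeg/koff, which is large for a protein that dissociates slowly. Free concentration and published affinity therefore cannot guarantee occupancy.

In yeast, the cost can be around fifteenfold in brightness at equal background. When background shot noise dominates, recovering that loss takes about 15², or over 200, times the exposure. She should express stable protein from a weak promoter instead.

She should also put GFP at the C-terminus, away from the DNA-binding domain, and use symmetric operators. Each can help severalfold below saturation. Excluding nucleosomes offers much less.

She can then set the expression level as follows.

1. Image a range of expression with identical settings, including unlabelled cells to correct for autofluorescence. Keep the variants separate.
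2. Integrate each cell's background-subtracted spot and a surrounding nuclear ring.
3. Find the plateau where spots stop brightening as background rises. Assume it represents N molecules, two per operator.
4. Calculate free concentration as C = N × (ring/plateau)/(ring area × depth of field × Avogadro's number), with the volume in litres.
5. Fit spot/plateau = Cⁿ/(Kd,appⁿ + Cⁿ), letting n vary. If every cell is saturated, report only an upper bound.
6. Select the lowest expression near saturation.

She should check that the plateau scales with operator number and that concentrations agree with tagged proteins of known abundance. A plateau with unfilled sites inflates the estimated Kd.

The yeast figure rests on one degron, which may also interfere with binding directly. Her own penalty should come from comparing spots at matched background, rather than from half-life. Turnover will matter little in cells that are already saturated.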